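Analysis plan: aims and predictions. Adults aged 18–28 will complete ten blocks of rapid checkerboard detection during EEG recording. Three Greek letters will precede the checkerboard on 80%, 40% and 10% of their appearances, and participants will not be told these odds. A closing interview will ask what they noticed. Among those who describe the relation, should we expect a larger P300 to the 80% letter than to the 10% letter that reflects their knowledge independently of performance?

We expect an overall enhancement, but one that becomes small or undetectable at equal response times and reappears between fast and slow 80% trials. That pattern probably reflects trial-by-trial use of the cue. Because laboratories report differing outcomes, we will test it directly.

All contrasts will use late blocks from participants who describe the relation, parieto-occipital amplitude 300–600 ms after the letter, and an identical statistical test. Within participants, 80% and 10% trials will be paired at response-time differences below 5 ms, with repeats at 10 and 15 ms. The fastest and slowest thirds of 80% trials will also be compared.

Trial loss alone can conceal an effect. We will therefore draw unmatched subsets of equal size from the same participants and compare effects using confidence intervals. Loss in both sets will be declared uninformative.

An enhancement surviving matching will count as cue information beyond speed. Given a preserved unmatched effect, clear shrinkage with matching and larger amplitudes on fast trials, we will report a performance-linked P300 and assess knowledge by interview.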